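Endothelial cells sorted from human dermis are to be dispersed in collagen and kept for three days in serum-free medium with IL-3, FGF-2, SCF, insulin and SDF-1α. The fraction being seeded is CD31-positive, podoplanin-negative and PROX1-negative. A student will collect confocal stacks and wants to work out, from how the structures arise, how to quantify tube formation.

Use the medium as planned and measure tube area. Single cells form vacuoles, open lumens and join, so area tracks tube building provided the structures are hollow.

That condition fails for dermal lymphatic cells, which mostly form cords in this medium unless forskolin, IBMX, SB239063 and tubacin are present from the start. These cells lack podoplanin and PROX1, marking them as blood endothelium, which the five factors support.

It follows that the ordinary measure applies. Confirm lumens in cross-section, sum tube area across predetermined fields, and divide by the number of fields.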